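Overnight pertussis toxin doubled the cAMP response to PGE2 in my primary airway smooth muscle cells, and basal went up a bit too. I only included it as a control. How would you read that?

Most likely you have removed a Gi brake on adenylyl cyclase. PGE2 raises cAMP through EP2 and EP4, but also activates Gi-coupled EP3, so you normally measure the balance. The higher basal suggests some tonic Gi activity too, which could enhance any Gs response without EP3 being involved. Compare fold over basal as well as absolute cAMP, although that alone won't separate the two.

The quickest test is to run PGE2, isoprenaline and submaximal forskolin, around 1 µM, with and without toxin. Use a full PGE2 curve, from 1 nM to 10 µM, and include an EP3 antagonist such as L-798,106 at 100 to 300 nM, added 30 minutes beforehand. If the antagonist mimics the toxin and adds nothing on top of it, EP3 is your explanation. If all three stimuli increase similarly and the antagonist does little, it is general Gi tone. You may find some of each. To confirm EP3, check that 10 to 100 nM sulprostone lowers forskolin-stimulated cAMP and that the toxin prevents this.

If it looks like general tone, the source could be a constitutively active receptor or something in the medium, such as serum LPA or released adenosine. Try overnight serum starvation, if you don't already, and adenosine deaminase at about 1 U/ml during the assay.

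Less likely, the overnight treatment changed the cells' own prostanoid production or their cAMP breakdown. Indomethacin at around 3 µM throughout tests the first, and comparing with and without IBMX tests the second. I would save these for when the first experiment is inconclusive.

Before building on it, repeat in cells from three donors at matched passage and confluence, with a toxin vehicle control, and normalise to protein or cell number. Check that the treated samples sit well within the cAMP standard curve, since a small signal difference near either end can turn into an apparent doubling.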